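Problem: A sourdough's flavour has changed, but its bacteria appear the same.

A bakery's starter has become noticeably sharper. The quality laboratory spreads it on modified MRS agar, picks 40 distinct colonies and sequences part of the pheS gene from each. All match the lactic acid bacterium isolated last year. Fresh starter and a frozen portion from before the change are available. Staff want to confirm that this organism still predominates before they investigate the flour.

Sequence pheS amplicons deeply from both starter samples, and from everything growing on a fresh plate, before ruling out a population change. Forty matches limit other types to about 7% at 95% confidence, but only among colonies someone could pick. In chicken Campylobacter, uniform picks can come from a minority type while another abundant type grows on the same plate. That evidence is limited and may not carry over to sourdough, so the steps below include a check. Additional picking would not cure such a bias.

1. Stir the fresh starter well, freeze one portion and plate another. Save any colonies needed, then wash off the entire plate, including merged and filmy growth.
2. Prepare DNA from the wash and both frozen portions, using bead beating. Dilute it against inhibitors, trying 1:10 first.
3. Run three high-fidelity pheS reactions per extract, using primers that cover the expected bacteria. Sequence deeply, including blanks and ideally a defined mixture.
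4. Resolve exact variants without forcing one length. Drop chimeras, sequences containing stop codons and variants with no more than ten reads overall. Be wary of the remaining rare variants, which may be errors or misassigned barcodes.
5. Make sure rarefaction curves flatten, then subsample all libraries equally.
6. Compare fresh starter proportions, pᵢ, with wash proportions, qᵢ, using Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). Zero means identical composition. Use the wash to see what grows, and the old and new starter reads to judge changes in abundance.
7. Work out (1 − p)^40 for each unpicked type with read share p. If p were 0.25, fair picking would miss it about once in 100,000 attempts, so its absence would indicate systematic disagreement.

Read shares are approximate because PCR can favour some templates, and one pheS variant may cover several strains. Until sequencing is done, record that one type was found among 40 colonies and that predominance is undetermined.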